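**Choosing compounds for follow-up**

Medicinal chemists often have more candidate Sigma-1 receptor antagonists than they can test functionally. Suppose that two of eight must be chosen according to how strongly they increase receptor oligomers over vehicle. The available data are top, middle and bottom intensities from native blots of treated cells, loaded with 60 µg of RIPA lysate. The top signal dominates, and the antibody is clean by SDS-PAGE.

Establish which signals are receptor before ranking anything. The top is probably background, whatever SDS-PAGE shows, and including it compresses fold changes so that strong candidates look mediocre. Since supporting evidence is narrow, verify on your own native gel that the top persists in knockout cells while the others disappear. It should also fade with less lysate, which is only suggestive. Confirm that a reference antagonist, BD-1047 at 2 µM for three hours before lysis, drives bottom signal into the middle. Then calculate middle/(middle + bottom) per lane and rank candidates against vehicle.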